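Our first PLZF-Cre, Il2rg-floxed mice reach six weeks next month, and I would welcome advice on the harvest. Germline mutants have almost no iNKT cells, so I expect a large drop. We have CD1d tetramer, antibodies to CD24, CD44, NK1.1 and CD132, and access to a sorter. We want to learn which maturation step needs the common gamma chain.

Establish when CD132 disappears before predicting that drop. PLZF-Cre can act slowly and incompletely, and receptor made before excision may carry cells through maturation. Sort stages 0 to 3 and quantify excision in each. For fractions confirmed as deleted, calculate remaining CD132 as (their fluorescence − background) / (stage-matched control fluorescence − background). Expect severe depletion only if most cells lose the protein ahead of the step that needs it. Your allele may achieve that, but if receptor persists, normal counts cannot show that any step is independent of it.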